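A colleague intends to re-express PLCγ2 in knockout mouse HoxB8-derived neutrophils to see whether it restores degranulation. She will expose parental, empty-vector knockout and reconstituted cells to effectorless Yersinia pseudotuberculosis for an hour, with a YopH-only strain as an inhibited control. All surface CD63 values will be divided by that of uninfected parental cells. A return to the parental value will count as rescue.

Each CD63 reading combines protein already on the resting surface with protein added during infection. PLCγ2 loss lowers the resting level without reducing the fold rise, so her normalization could make a restored baseline look like a restored response.

She should include uninfected wells for all three lines and report each line's absolute increase alongside its fold rise. If baselines differ, she should stain permeabilized cells for total CD63, making sure parental cells clearly exceed background, and confirm the shift in another knockout clone.

She should also measure myeloperoxidase (MPO) released in the wells she stains. Her YopH control may retain about half its CD63-positive cells with MPO release blocked, though that expectation comes from assays that shared neither wells nor dose.

Over three independent experiments, she can express each line's increase as a fraction of the parental increase. She should claim rescue if both readouts fall in the knockout and recover on re-expression. If they disagree beyond noise, she should add elastase and judge rescue by cargo release.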